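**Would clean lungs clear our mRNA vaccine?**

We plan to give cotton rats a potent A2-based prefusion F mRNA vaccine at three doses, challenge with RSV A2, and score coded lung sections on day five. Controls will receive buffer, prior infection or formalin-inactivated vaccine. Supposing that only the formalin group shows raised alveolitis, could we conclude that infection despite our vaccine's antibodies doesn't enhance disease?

**Best answer**

Most readers will ask whether your scoring can detect enhancement, but a raised formalin group would settle that.

My concern is that your claim is about a protection failing, while your test gives it the opponent it handles best. If nearly every responder is protected, hardly any subject enters the state you want to judge. Your antibody-positive rats may have no replicating lung virus, and you would be declaring breakthrough harmless without having seen it. For mRNA this is a suspicion, so count the animals with both antibodies and lung plaques.

With A2-based Ad26 prefusion F vaccine, that count is close to zero after A2 challenge. Tenfold more inoculum barely changes it and tends to raise background alveolitis. Breakthrough comes from combining RSV B Wash 18537, at the standard 10⁵ pfu, with doses at the edge of seroconversion, 2×10⁵ to 6×10⁵ viral particles.

Those doses won't convert into micrograms of RNA. Pilot the B challenge with two- to threefold vaccine dilutions, seek about three quarters seroconversion, and score the seropositive, infected rats as their own group.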